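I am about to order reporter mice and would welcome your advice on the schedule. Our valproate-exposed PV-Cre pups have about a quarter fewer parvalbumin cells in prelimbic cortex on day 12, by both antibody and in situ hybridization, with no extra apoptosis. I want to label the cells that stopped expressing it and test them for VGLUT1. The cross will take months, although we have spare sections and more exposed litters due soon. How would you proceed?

You may not need the cross, since recently silenced neurons can still contain usable Cre. Costain your day 12 sections for Cre protein and parvalbumin, detecting the marker's protein and RNA separately. Per animal, calculate Cre-positive cells lacking parvalbumin over all Cre-positive cells. If exposure raises that ratio without reducing Cre counts, inject the coming litters on day 12 with a Cre-dependent herpes simplex label. Three days later, assess VGLUT1 in all labeled neurons, including parvalbumin-negative ones. Evidence for retention is sparse, so if Cre has vanished, inject earlier or breed the reporter.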